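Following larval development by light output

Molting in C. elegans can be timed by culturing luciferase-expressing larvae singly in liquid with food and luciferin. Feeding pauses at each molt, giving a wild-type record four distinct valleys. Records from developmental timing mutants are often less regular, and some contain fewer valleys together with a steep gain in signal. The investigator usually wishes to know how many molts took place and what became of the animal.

Begin with the position of the gain, numbering molts by their sequence in that animal's record. A gain following the completed final molt may indicate vulval bursting. One that appears instead of an expected valley may indicate failure to shed the pharyngeal cuticle. Treating both as bursting can implicate the wrong organ, exaggerate immediate mortality and omit a molt.

The diagnosis requires animals from the assay itself, since a strain that sheds poorly in liquid can look normal on agar. Interrupt the recording after the event and mount identified worms, including some of the same genotype with regular records. Inspect the head and vulva by differential interference contrast microscopy. Old cuticle connected through the mouth plug signifies failed shedding, whereas tissue expelled through the vulva signifies bursting. Retained late-stage embryos suggest that death was not immediate.

List attempted and completed molts separately and specify the culture conditions. Counts from burst animals are minimums. The source of the added light is unresolved, and direct evidence is limited to endpoint observation of lin-28; lin-46 mutants, so verify the anatomy for any other genotype or molt.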